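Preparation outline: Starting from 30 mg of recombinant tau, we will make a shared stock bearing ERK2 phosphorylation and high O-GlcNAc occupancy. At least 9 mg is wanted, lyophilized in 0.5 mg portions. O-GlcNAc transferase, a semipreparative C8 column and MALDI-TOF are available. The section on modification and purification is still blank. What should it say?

Comments: Two sources of heterogeneity must share a workflow with one marginal separation. Introduce the unrelated heterogeneity too early, and it can bury the difference being used for sorting.

Phosphoforms probably do this to tau's small sugar-dependent shift. C8 enriches O-GlcNAc before phosphorylation but not detectably after it, so starting with ERK2 would fix the whole stock at crude occupancy. That order improves glycosylation only about 1.4-fold, and ERK2 works nearly as well on glycosylated tau. Write the section as follows.

1. Glycosylate 0.8 mM tau with 10 µM transferase and 10 mM UDP-GlcNAc for three days at 31°C.
2. Heat-clear, fractionate on C8, and pool by mass gain.
3. Desalt and recycle the poorly modified protein once, expecting 9–10 mg of enriched tau overall.
4. Desalt, then phosphorylate at 100 µM with ERK2 and Mg-ATP for five hours at 37°C.
5. Heat, centrifuge, desalt and aliquot everything for drying.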